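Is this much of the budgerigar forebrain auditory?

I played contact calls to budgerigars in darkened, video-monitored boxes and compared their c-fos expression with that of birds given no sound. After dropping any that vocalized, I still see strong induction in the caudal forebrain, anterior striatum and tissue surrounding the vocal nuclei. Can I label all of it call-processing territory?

Best answer: Not yet. Playback can make birds move even in darkness, and movement induces activity genes around vocal nuclei. Have steps, hops and wing movements counted blind, from an hour before playback to its end. Get someone who hasn't seen the staining to set a cutoff from resting controls, then compare only awake, silent, still birds in both groups. Analyze movers separately and report exclusions. To retain n birds, test n/p, where p is the fraction qualifying. Limited finch evidence suggests losing about half, so estimate your own p from the videos.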